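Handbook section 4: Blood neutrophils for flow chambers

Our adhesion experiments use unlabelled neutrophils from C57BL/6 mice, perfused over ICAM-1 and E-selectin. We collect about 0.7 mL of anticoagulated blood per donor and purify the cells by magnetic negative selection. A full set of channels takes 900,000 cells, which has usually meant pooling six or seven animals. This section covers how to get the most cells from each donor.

1. Under ethics approval, inject anti-GPIbα (about 2 µg/g intravenously) several hours to a day before bleeding to deplete platelets. Platelets bound to neutrophils lower recovery during selection, and slow spins cannot detach them.
2. Confirm by CD41 staining that platelets fell by over 90%, since the dose needs piloting. Handle mice gently, because they bleed easily.
3. Bleed terminally and select as usual. Yield may rise two- to threefold.
4. Initially, compare recovery, activation and adhesion with isotype controls, because evidence for the gain and for unchanged function is slim.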